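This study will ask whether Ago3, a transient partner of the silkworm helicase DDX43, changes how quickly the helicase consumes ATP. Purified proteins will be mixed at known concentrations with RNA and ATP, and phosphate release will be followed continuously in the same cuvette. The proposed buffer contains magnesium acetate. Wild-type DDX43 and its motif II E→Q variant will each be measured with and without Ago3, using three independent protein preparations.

**Design rationale.** The E→Q variant causes trouble when it is relied on to carry Ago3 through a pull-down. Without added ATP it retrieves less than wild type, and wild-type bait in EDTA is the better starting point for capture. Our measurement has no capture or washing step, since both proteins remain in the cuvette. The variant serves only as a control that barely hydrolyzes ATP. Magnesium will stay in the buffer because the reaction requires it.

**Rate calculation.** We will convert signal to phosphate with a standard curve and fit the initial linear portion of each trace. From each slope, we will subtract that of a matched reaction lacking DDX43, including Ago3 where appropriate. We will then divide by helicase concentration.

**Quality control.** Substantial activity in the E→Q reactions will prompt a check for contaminating ATPases before that preparation is used.

**Primary comparison.** For each preparation, we will divide the wild-type rate with Ago3 by the rate without it. We will run the assay in magnesium as proposed and report the geometric mean ratio with its confidence interval.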